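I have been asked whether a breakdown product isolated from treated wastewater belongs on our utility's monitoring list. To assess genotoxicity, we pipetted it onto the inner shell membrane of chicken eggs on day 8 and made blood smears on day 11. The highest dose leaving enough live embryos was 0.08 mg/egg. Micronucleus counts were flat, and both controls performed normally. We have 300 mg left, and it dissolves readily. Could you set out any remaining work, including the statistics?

You need another experiment, with dosing on day 9. Strong toxicity below 1 mg/egg can kill day-8 embryos before the dose is high enough to induce micronuclei, so your flat counts may be a false negative. Embryos one day older can tolerate about two to ten times as much.

1. Find the dose limit afresh, using one application onto the inner shell membrane on day 9. Extend the range past 0.8 mg/egg, ten times your present limit. This matters most, because keeping the old doses would waste any added tolerance.
2. Take as your top dose the highest that dissolves and leaves at least 40% viability, never exceeding 100 mg/egg.
3. Run at least three doses up to that limit, plus solvent and positive controls. Allow up to 18 eggs at toxic doses. Treat each egg once, since spreading treatment over days 8, 9 and 10 has no demonstrated detection advantage.
4. Collect blood on day 11 as before. Score 1,000 erythrocytes from each of six viable eggs per group.
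5. Convert each egg's count x to √x + √(x+1), then average within groups.
6. Check validity against your historical data on that scale. The solvent mean must be no higher than its historical mean plus two standard deviations. The positive control must reach its historical mean minus two standard deviations.
7. Flag any treated mean above the historical solvent mean plus four standard deviations, or a significant one-sided umbrella Williams test (P < 0.05).
8. Before calling a positive, confirm that the increase exceeds the historical range and is dose-dependent or reproducible.

Experience with day-9 dosing is limited, and the reason for the greater tolerance is unknown. You can check its performance in your laboratory by including benzo[a]pyrene, which is typically missed on day 8 and detected on day 9.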